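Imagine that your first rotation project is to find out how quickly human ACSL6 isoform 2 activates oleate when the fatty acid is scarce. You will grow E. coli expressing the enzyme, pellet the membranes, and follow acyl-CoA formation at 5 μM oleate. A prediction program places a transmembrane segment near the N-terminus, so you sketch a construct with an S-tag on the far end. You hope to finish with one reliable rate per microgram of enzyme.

That sketch looks sensible, yet it can leave you with an enzyme that seems dead. Under these conditions, the C-terminal S-tag fusion has about one tenth the activity of an N-terminal hexahistidine fusion. Perhaps the extra residues obstruct the small, mobile C-terminal domain that completes the active site. Perhaps this particular fusion folds badly in bacteria. Neither explanation is established.

Your first choice is the same either way. Put hexahistidine on the N-terminus of the full-length protein, and stop translation immediately after the last native residue.

Now, laboratories do not all get the same result, and even the N-tagged enzyme may not be native in its behavior. So express untagged, N-tagged and C-tagged versions separately, from one vector. Measure initial rates at 5 μM and saturating oleate in three independent preparations. Subtract the empty-vector rate and divide by ACSL protein, using one anti-ACSL antibody. Make sure the untagged enzyme stands well above background. Then keep a tagged version that agrees with it, and if none does, report the untagged rate.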